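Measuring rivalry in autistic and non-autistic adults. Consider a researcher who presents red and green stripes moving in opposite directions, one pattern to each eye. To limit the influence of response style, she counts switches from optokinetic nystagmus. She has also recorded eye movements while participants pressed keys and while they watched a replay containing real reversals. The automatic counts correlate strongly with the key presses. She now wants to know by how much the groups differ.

Her raw comparison will probably understate the difference. A detector can correlate with reference counts at 0.9 while giving slow switchers too many events and fast switchers too few.

One explanation is M = hT + f, in which the measured rate M comprises a fraction h of the true rate T plus f false detections per minute. With hypothetical values of h = 0.75 and f = 2.5, true rates of 6 and 18 become 7 and 16. A quarter of the gap disappears. She should therefore calibrate before comparing.

First, she assembles report and replay data spanning slow and fast switchers in both groups. She counts reference switches only between different exclusive percepts, timing each at the midpoint of any mixed period.

Second, she plots detected against reference rates, adds the identity line, and reads h from the fitted slope and f from the intercept. Imprecise key presses also flatten this line, so she checks it against replay.

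Third, she cross-checks by pairing individual events within a window of about 1.5 seconds centered on the typical lag, discounting chance pairings.

Fourth, she examines whether closely spaced switches are missed disproportionately. Compression can arise without this, so a shorter smoothing filter may achieve nothing.

Fifth, she compares h, f, blinking and tracking loss across groups. Additional false detections in the faster group could enlarge the apparent gap. Where errors differ, each group gets its own correction, T = (M − f)/h.

Sixth, where errors are shared, she calculates the difference as (M2 − M1)/h and the ratio as (M2 − f)/(M1 − f).

Finally, she bootstraps participants through the entire procedure, confirms that held-out corrected rates follow the identity line, and publishes raw and corrected values together.

The evidence for compression is narrow, and the equation is an interpretation. She needs her own coefficients, and even those may shift when participants stop reporting.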